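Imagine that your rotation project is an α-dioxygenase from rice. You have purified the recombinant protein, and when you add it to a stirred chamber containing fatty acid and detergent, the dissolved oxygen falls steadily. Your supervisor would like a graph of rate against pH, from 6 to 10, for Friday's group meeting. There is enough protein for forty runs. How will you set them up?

Most people would choose one universal buffer to keep the ingredients constant. Unfortunately, that also puts any inhibitory ingredient in every run. α-Dioxygenases can lose much of their activity in phosphate, a staple of those recipes, and PIPES, HEPES and MOPS are suspect too. You could lose something like ninety percent of your rate and watch a broad plateau shrink to a spike. Will plotting percent of maximum rescue you? You cannot count on it, because inhibition may change as the inhibitor gains or loses protons.

So use one buffer at a time, at 0.1 M. Take acetate for pH 6, Tris–HCl from 7 to 9, and glycine–NaOH from 9 to 10. Adjust them at assay temperature, hold substrate and detergent constant, and verify the pH on both sides of each run.

Notice that nine appears twice. If those two rates disagree, the buffer is responsible, so draw separate curves and leave the step showing. Our knowledge here rests on a handful of enzymes, with no established mechanism, which is why your rice protein needs its own comparison.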